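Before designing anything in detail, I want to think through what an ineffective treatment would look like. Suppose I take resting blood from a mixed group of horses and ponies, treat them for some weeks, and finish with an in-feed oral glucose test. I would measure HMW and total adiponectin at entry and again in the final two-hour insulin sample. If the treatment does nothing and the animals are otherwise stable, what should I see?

My first instinct is two flat lines, but that only holds for total adiponectin. I should expect median HMW adiponectin to finish roughly 20–50% higher, because that is what happens within two hours of the test meal being offered. The HMW-to-total ratio will tend to climb with it. An inert treatment would appear to improve the HMW fraction selectively.

The individual plots could fool me too. About a third of animals show no rise during the test, so I might sort the group into apparent responders and nonresponders. The rise is smaller in heavier animals, horses and geldings, so I could even persuade myself that the treatment suits small pony mares. That unevenness also rules out dividing everything by one factor.

With only those two samples, I would have to report that sampling and treatment effects cannot be separated. The design needs resting blood at both ends. At every visit I'll withhold hay and concentrates for three hours and draw for HMW adiponectin and the ratio before any meal, keeping the later tube for insulin and glucose.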